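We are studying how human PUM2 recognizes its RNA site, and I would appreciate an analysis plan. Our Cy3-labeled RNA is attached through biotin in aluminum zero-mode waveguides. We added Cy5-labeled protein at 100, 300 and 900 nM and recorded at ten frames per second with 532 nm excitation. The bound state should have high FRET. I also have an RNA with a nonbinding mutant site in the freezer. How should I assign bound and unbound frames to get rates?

Plan around the fact that real binding dims Cy3. PUM2 that sticks to the waveguide does not, but it does add a fluctuating Cy5 signal, even at 532 nm. Wall quenching may hold your bound efficiency to 0.5–0.6, so stray light of around 40% of the unbound donor intensity can pass a midpoint efficiency cutoff. You would get spurious arrivals and merged dwells.

1. Apply background and bleed-through corrections. Browse for wells where Cy5 wanders while Cy3 holds level, which reveals sticking. A midpoint cutoff is adequate only where the acceptor baseline is flat.
2. Mask Cy3 blinks and bleaching, which can pass for binding. Recognize them by the donor reaching background, beneath its bound level, rather than by summed intensity.
3. Measure each RNA's unbound donor intensity, D0, as the median of its upper plateau. Do not use the brightest frame or another well's value.
4. Calculate **M = A × (D − D0)²** frame by frame, with A for Cy5 and D for Cy3. This is the essential step, because an unchanged donor keeps M near zero despite acceptor drift.
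5. Set a single threshold for each trace, in the gap below its clearly anticorrelated events. Frames above it are bound. A half-occupied frame works out to between one eighth and one quarter of the bound score, so begin there if noise permits. Never combine raw scores across wells, since they grow with the cube of brightness.

Next, plot the assignments over your waviest traces. The channels should step oppositely on arrival and departure, and Cy5-only excursions should stay unbound. Thaw the mutant and record it at your working protein concentrations, expecting essentially no events. Buffer alone cannot expose sticking. If binding is simple, each concentration step should roughly triple the association rate and leave lifetimes unchanged.

Please do these checks, as the method's support is narrow and its error rates are unknown. Use M only to classify, and remember that it needs a stable D0 and may overlook low-FRET complexes.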